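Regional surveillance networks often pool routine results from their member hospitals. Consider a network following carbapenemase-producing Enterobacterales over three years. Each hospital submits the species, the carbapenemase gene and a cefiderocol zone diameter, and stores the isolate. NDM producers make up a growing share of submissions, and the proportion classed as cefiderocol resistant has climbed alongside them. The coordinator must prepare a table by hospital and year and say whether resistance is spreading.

A trend in zone diameters cannot settle this question. Among Enterobacterales with metallo-β-lactamases, discs can label susceptible isolates resistant, so a rising share of NDM producers can itself raise the apparent rate. The error extends below EUCAST's area of technical uncertainty (ATU), where as many as three quarters may be susceptible in broth. Disc brands and agar probably contribute, the latter because iron availability governs drug uptake. Hospitals with different suppliers may therefore appear to have different resistance rates.

The essential step is to recall every metallo-β-lactamase producer with a zone within or below the ATU, from every year, for broth microdilution. Confirming only recent isolates would create a false trend of its own.

The central laboratory uses cation-adjusted Mueller-Hinton broth depleted of iron, or a validated kit checked against EUCAST warnings. Wells receive 5 × 10⁵ CFU/mL and are held in air for 18 ± 2 hours at 35 ± 1°C. Unless the kit specifies otherwise, the minimum inhibitory concentration (MIC) is the lowest concentration leaving only faint haze or a button smaller than 1 mm. Values up to 2 mg/L are susceptible and higher values resistant, provided the current breakpoint is unchanged.

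For each hospital and year, the table then gives the following, with the method stated:

Susceptible fraction = (clearly disc-susceptible isolates + retested isolates susceptible by MIC) ÷ all isolates tested.

Evidence on how the error varies between laboratories is thin, so no fixed adjustment is justified. Each site should compare both methods above, within and below the ATU, declaring how ATU results were scored. Categories should agree for at least 90% of isolates, and no more than 3% of MIC-susceptible isolates should be called resistant. The fraction of MIC-resistant isolates called susceptible is also recorded, and a reference laboratory reviews some disagreements. Only an increase that survives confirmation suggests spreading resistance.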